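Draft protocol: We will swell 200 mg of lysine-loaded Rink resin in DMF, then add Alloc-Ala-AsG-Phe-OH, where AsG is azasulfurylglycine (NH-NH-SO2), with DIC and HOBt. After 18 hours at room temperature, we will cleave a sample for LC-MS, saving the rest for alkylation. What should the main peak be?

Comments: You are activating an unusual molecule and assuming that only one group responds. Reactive conditions reach any susceptible group, generating relatives of the target. Iron added to help an oxygenase, for instance, can replace its peroxide product with an isomer, probably by attacking the product too.

Here the vulnerable group is the sulfonyl-bound hydrazide NH, probably through deprotonation. The main peak may be peptide that gained only Alloc-Ala, 241 Da light, costing perhaps four-fifths of your product. Temporary protection permits intact coupling:

1. Protect that nitrogen on the tert-butyl ester with Fmoc-OSu (1.2 equivalents) and sodium carbonate (1.4) in aqueous dioxane.
2. Cleave the ester with 1:1 TFA/dichloromethane.
3. Couple with acid, DIC and HOBt (1.25 equivalents each), then cap.
4. Remove Fmoc with 20% piperidine, leaving Alloc in place, and alkylate.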